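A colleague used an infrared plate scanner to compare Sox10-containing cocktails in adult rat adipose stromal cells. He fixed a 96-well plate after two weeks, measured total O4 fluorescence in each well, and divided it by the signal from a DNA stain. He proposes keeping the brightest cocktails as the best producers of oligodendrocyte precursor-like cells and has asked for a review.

Repeat the comparison by microscopy at about four and six weeks, ranking by the percentage of cells that are small, branched and positive for myelin-associated glycoprotein (MAG). Include vector-only and Sox10-only wells. Sox10 alone drives O4 expression and growth without full conversion, so a bright well may contain no converted cells, even after DNA normalization. Two weeks also precedes the first conversions, expected at three to four. MAG comes on early here and is initially absent, whereas scanning for MBP, MOG, CNPase or O1 would pick up the starting cells.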